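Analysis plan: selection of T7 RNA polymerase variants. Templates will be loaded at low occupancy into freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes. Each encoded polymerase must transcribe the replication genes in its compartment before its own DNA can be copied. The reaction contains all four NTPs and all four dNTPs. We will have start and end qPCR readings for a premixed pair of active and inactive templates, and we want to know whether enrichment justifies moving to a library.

Added cholesterol and a test for feeding between liposomes are called for when replication depends on a small, free product, such as a nucleotide, that can reach inactive neighbors. Here every nucleotide is supplied, and the advantage comes from transcripts and proteins, which stay inside. We will therefore keep the standard membrane. For each template, we will calculate A = E^(Ct_start − Ct_end), where E is its amplification factor per cycle. We will proceed if A_active/A_inactive is consistently above one across replicates and enough active DNA is recoverable.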